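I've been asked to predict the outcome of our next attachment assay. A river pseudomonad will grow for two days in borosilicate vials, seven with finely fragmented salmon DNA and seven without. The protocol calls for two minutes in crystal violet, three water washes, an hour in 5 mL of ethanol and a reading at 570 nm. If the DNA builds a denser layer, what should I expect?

My first thought is a higher reading, but the condition I'm changing could also change how well I recover what I measure. When that happens, the group that is harder to recover reads falsely low. Crab hormone stores are a good warning: the organs grow fragile near the molt, and losing their small hormone-rich regions during dissection can imitate release.

For me, the uncollected piece is stain lodged in the film. Films grown with short DNA can retain more of it, so I expect the ethanol to understate any increase, perhaps to nothing. I can't predict the size for this isolate.

Seven tightly matching pairs wouldn't reassure me, since dye that ethanol leaves behind never enters the cuvette. I'll keep the drained vials and look at them against white paper. Then all fourteen, colored or not, get 5 mL of 10% acetic acid for an hour, read at 570 nm against the acid. If retention is hiding an increase, the treated vials should yield more in this second fraction. I'll report it alongside the first.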